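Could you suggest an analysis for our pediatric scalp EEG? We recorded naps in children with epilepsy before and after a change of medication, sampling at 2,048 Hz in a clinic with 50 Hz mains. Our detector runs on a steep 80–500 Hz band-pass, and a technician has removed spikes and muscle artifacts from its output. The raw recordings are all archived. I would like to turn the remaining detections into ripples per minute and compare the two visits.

Go back to the archive first, because some of those detections are probably gamma. A brief, strong 70 Hz burst has enough energy above 80 Hz to trip your detector, and once filtered it looks like a ripple.

For every detection, Stockwell-transform a second of raw EEG and read the spectrum where the filtered envelope is largest. Search from 60 to 500 Hz, since starting at 80 would hide the same peaks again. Give events peaking below 80 Hz their own rate at each visit. Otherwise, a drug effect on gamma could pass for an effect on ripples.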